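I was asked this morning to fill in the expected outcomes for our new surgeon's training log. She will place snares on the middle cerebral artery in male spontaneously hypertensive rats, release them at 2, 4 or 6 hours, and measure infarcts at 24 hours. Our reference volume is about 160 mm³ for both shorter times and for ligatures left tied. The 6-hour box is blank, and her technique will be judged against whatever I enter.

I should enter a provisional 240 mm³, which is 1.5 times our permanent volume. Writing 160 would treat permanent occlusion as the worst possible outcome and could fail her for sound surgery. The matching earlier times tell me only that rescue is over, while blood returning at 6 hours can enlarge the next day's lesion. Not every laboratory sees this, so I will check it with concurrent permanent animals before grading anyone. If her late infarcts are bigger, I will look for increased swelling and undamaged shams before questioning her technique.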